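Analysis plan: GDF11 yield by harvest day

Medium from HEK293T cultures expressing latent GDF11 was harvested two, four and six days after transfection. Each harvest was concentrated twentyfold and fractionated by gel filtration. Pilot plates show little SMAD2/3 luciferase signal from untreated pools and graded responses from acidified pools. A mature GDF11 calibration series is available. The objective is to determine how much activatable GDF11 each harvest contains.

Acid may activate host contaminants that mimic these pilot results, so total signal could overstate yield. We will assay non-saturating dilutions with and without 100 nM GASP1, a selective antagonist, after verifying that it silences the standard. Responses will be converted to GDF11 equivalents before calculating (equivalents without GASP1 − equivalents with GASP1) × dilution factor. Only this difference will be reported. Residual activity should match an identically purified, acidified empty-vector mock. Reporter cells expressing the activating protease TLL2 will provide acid-free confirmation. Harvests dominated by background will be repurified.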